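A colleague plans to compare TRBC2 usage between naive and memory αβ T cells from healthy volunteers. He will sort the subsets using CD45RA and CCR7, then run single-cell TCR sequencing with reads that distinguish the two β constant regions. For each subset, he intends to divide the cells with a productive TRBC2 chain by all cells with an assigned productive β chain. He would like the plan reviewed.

The calculation is sound. TRBC2 undercounting is a concern when an antibody decides which cells are positive: with indirect staining, SAM.2 labels fewer than JX1.1, and normalizing to single positives does not remove the bias. Because that comparison varies among laboratories, such stains need checking on healthy donors with a TRBC1 co-stain.

Here, sequence reads assign the chain, and the sorting antibodies only define the subsets. No anti-TRBC2 reagent touches either count, so its sensitivity cannot matter. He should proceed as planned and report that fraction for each volunteer and subset.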